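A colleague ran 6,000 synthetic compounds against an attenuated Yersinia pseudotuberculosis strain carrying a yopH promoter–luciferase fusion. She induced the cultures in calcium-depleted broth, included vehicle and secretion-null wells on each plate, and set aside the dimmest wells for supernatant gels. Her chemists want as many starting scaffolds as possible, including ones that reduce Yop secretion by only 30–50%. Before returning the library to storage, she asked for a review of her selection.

Rescreen all 6,000 compounds with a direct secretion readout. Gels on the dim wells can remove false hits, but cannot reveal what was left behind. A secretion inhibitor dims this reporter through feedback that apparently engages at around 70% inhibition or above. The modest scaffolds her chemists want may leave transcription untouched, so neither a longer shortlist nor qPCR is likely to find them.

She should prepare by titrating known inhibitors, one of them partial, and comparing both plate readouts with secretion on gels. Her null wells show only that complete inhibition registers. Evidence for the threshold is thin, and nobody can yet say how many compounds she missed.

For the rescreen, she should grow cells carrying YopM–β-lactamase at 26 °C in low calcium and put 25 µl into each well of 384-well plates. After two hours at 37 °C with about 50 µM compound, she should spin the plates and add 10 µl of supernatant to 10 µl of nitrocefin at 500 µg/ml. Absorbance (A) is read at 490 nm 30 minutes later.

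Inhibition is 1 − (A_compound − A_null)/(A_vehicle − A_null), with cell density taken into account. Replicate scatter should determine the cutoff, with about 30% inhibition as the detection goal. Anything reproducible advances, even if it was bright in her first run. She must then eliminate toxic compounds and β-lactamase inhibitors, and inspect native translocators and effectors on gels.

Her luciferase data now help to sort the hits. Those that lowered it should be retested in high calcium at 37 °C, alongside an lcrF deletion to prove that a further drop is measurable. Losing the effect points to feedback. Keeping it points to expression, and calls for checks of unrelated genes and virulence plasmid copy number.

Finally, she should test translocation and host cell health. Finding compounds that block translocation alone would take a separate screen in cells.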